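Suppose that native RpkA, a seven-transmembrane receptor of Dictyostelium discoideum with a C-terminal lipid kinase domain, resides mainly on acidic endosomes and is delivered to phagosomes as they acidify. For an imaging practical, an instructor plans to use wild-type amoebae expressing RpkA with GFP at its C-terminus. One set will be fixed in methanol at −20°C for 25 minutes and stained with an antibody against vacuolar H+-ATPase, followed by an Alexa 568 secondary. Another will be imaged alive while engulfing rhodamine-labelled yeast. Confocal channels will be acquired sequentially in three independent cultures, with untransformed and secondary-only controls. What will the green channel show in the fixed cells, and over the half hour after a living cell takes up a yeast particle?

GFP loses fluorescence in acid, so the first question is which side of the membrane the tag faces. A seven-transmembrane receptor of this kind has its N-terminus in the lumen and its C-terminus in the cytosol. The kinase domain and GFP therefore remain near neutral pH, away from lumenal proteases, however acidic the compartment becomes. Cold methanol can dim GFP, but an expressed, membrane-anchored fusion usually remains visible. Sequential acquisition limits bleed-through, and the untransformed cells establish the autofluorescence background.

In fixed cells, the green channel should show spots and small rings that overlap substantially with V-ATPase-positive endosomes, with little at the plasma membrane. Overlap will be incomplete because the pump is also abundant on the contractile vacuole system.

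In living cells, the phagocytic cup should have little signal. Within the first few minutes after it closes, green vesicles will gather and fuse with the phagosome, producing a green ring around the red yeast that should persist through the acidic phase, covering most or all of the half hour.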